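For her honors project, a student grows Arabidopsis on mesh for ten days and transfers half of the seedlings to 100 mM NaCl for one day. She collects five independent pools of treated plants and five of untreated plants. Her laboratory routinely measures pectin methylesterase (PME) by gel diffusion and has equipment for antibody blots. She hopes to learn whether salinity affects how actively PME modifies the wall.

A halo reports what an enzyme does under the conditions in the gel, because extraction has replaced the ions that surrounded it in the wall.

Question 1. Why might all ten pools give similar halos on ordinary plates?

Salt seems to act by stimulating PME that is already there. Similar amounts of enzyme in the same gel will behave alike, however differently they worked in the plants.

Question 2. How can she expose the stimulation?

She should prepare NaCl-free extracts using 500 mM KCl and test every one on gels cast with either water or 100 mM NaCl. Each well needs 5 µg protein in the same buffer volume, and each gel needs a boiled control. After a night at 37°C, she stains with ruthenium red and compares each extract's two halo areas.

Question 3. What would connect this to living seedlings?

She should spot wall pectin containing 5 µg sugar on nitrocellulose and detect de-esterification with 2F4, backed by JIM5. A rise with salt that shrinks when plants also receive the PME inhibitor epigallocatechin gallate would support activation in the plant, though only indirectly.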